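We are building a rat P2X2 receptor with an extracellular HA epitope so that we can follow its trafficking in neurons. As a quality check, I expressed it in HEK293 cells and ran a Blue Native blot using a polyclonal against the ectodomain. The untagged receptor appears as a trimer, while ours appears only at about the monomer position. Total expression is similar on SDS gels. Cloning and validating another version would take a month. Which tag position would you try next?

The usual response is to abandon a construct when its trimer band vanishes, but that assumes the antibody sees every assembly state. Your insertion may have removed a major epitope, with others exposed only on the monomer. SDS gels would not reveal this.

Before recloning, check surface delivery by fractionation and protease accessibility, using a cytosolic protein to confirm that the cells stay intact. Make sure that the receptor dissolves in your detergent.

Most importantly, load one lysate on two native gels and probe with the polyclonal and anti-HA separately. Include untransfected cells, untagged receptor and, if you can borrow one, a working receptor tagged elsewhere. Try several concentrations and exposures, as native detection may need much more antibody.

Alongside this, record ATP-evoked currents at modest expression, because anti-HA may also overlook trimers. P2X channels need three subunits, so receptor-specific currents show that some assemble even if neither blot does. They do not exclude a partial defect, which could matter for trafficking work. If both probes find only small forms and currents are diminished, move the tag.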